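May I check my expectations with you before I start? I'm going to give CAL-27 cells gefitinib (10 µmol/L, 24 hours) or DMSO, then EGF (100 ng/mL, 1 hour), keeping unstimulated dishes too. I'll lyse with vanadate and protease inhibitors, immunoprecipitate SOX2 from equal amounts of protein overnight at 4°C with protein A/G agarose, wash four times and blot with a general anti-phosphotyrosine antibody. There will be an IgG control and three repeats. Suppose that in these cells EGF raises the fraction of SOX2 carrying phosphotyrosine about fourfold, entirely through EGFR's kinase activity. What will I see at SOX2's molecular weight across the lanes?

Let's write the band's intensity as the amount of SOX2 we precipitate multiplied by the fraction carrying phosphotyrosine. Equal lysate protein only fixes the first term if SOX2 abundance stays the same. Between the two DMSO lanes, the only difference is an hour of EGF, which is unlikely to change total SOX2 much, so the fourfold rise should come through roughly intact.

The gefitinib dishes have also spent 24 hours without EGFR signalling, and that could plausibly lower SOX2 itself. This would not cancel against DMSO: halving SOX2 would halve the band with no change in phosphorylation. But would it alter our predicted pattern? We have supposed that the rise depends entirely on EGFR's kinase, which 10 µmol/L gefitinib should block, so depletion would only make already weak bands weaker. To restore a band as strong as the EGF lane, SOX2 would instead have to rise about fourfold or more, which is unlikely. We can also compare gefitinib with and without EGF, where the pretreatment is shared.

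We might worry about antibody chains too, but SOX2 runs at roughly 35 to 40 kDa, between the light chain at 25 and the heavy chain at 50. They should resolve, and the IgG lane will show any background there.

So, provided the signal is within the blot's detection range, we expect a faint band with DMSO alone and a band roughly four times stronger with DMSO plus EGF. Both gefitinib lanes should be faint and similar to each other, at or below the unstimulated level, and the IgG lane should have no specific band. We should reprobe the precipitates for total SOX2 before putting a number on the gefitinib effect, because any fall below baseline could reflect less SOX2, less basal phosphorylation or both.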